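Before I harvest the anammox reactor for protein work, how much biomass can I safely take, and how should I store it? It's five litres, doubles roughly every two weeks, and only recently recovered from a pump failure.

I'd take no more than about 10% of the biomass, equivalent to 500 mL of well-mixed reactor contents, and only once nitrogen removal has been steady for two or three weeks with no nitrite accumulation. That regrows in about two days at your nominal doubling time, but allow a week or more after a setback. If recovery is still uncertain, take 50 to 100 mL for a pilot extraction.

Sample while mixing, through wide tubing so you don't select against large granules, and replace the volume with warm, anoxic medium. Cut the nitrogen load by the fraction removed, then check nitrite daily for a week. If it climbs above its usual level, reduce the feed further.

Keep the harvest cold, let it settle or spin it at about 5,000 g for 10 minutes, and wash twice in anoxic 20 to 50 mM phosphate or HEPES at pH 7 to 7.5. Drain, weigh into single-use portions, flash freeze in liquid nitrogen and store at −80 °C. Pellets keep for months for most protein work, while extracts freeze better with 10% glycerol. Use fresh biomass for whole-cell activity or fragile complexes.

Extract one portion first to learn your protein yield per gram. It's also worth keeping some live granules at 4 °C in nitrite-free medium with a few millimolar nitrate as a backup inoculum.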